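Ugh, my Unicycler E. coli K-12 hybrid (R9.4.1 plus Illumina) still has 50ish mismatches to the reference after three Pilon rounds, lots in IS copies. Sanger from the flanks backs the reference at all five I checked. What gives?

Your Sanger results point to assembly errors. Unicycler collapses near-identical IS copies into a consensus, and Pilon can't restore their differences because short reads don't map uniquely there. More rounds won't help, but long reads anchored in the flanks should.

1. Run Medaka once on your Unicycler assembly with the matching R9.4.1 model. Errors may jump into the thousands, mostly homopolymer indels that good Illumina coverage removes, so don't stop here.
2. Run NextPolish for up to four rounds. Alternatively, run Polypolish, aligning each Illumina read file separately with bwa mem -a, then Pypolca with --careful. Skip Pilon, which leaves more of Medaka's errors.
3. Compare using dnadiff, checking your five Sanger sites first.

If errors persist, reassemble with Flye (--nano-hq for super-accuracy calls, otherwise --nano-raw) or Autocycler and polish the same way. Also look for Dam or Dcm motifs, where methylation causes nanopore miscalls. Leftover differences supported by both read sets are probably real, since K-12 stocks vary.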